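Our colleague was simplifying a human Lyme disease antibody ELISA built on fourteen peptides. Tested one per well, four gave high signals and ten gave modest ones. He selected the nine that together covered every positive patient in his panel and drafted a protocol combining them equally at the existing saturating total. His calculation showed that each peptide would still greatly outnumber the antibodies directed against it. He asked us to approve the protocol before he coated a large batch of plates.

Most people would start as he did, by choosing for coverage and checking that there is enough antigen. However, counting molecules says nothing about their spacing. Among nine peptides, matching neighbors are scarce, and antibodies probably lose the two-armed hold that carries them through washing. Patients will typically read lower than on their best peptide, and those covered only by modest signals may turn negative.

We recommended a pilot using the four high-signal peptides, each at a quarter of the total. He should put that blend, his nine-peptide version and the individual peptides through the same sera and detection reagents, taking care to include borderline patients. After subtracting each serum's peptide-free blank, he should assign each blend its own cutoff from negative donors and compare sensitivities at equal specificity. Small blends have performed inconsistently across labs, so ours needs this check as much as his.

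A modest peptide belongs only if it adds more patients than it removes. Batch coating should wait until independent sera confirm the choice against separate wells and the best lone peptide.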